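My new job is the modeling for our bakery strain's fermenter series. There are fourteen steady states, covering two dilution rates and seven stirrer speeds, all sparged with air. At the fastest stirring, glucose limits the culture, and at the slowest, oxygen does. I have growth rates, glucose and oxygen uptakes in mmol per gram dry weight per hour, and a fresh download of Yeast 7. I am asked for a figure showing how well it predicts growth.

A quick run would overstate growth at slow stirring, and a respectable correlation could hide it. With glucose alone constrained, I'd get a straight line that misses the switch to fermentation. Adding oxygen still lets the solver use a loop through mitochondrial aspartate transport, probably as an energy source that needs no respiration. That reaction is assigned to Agc1, but Agc1 is documented to transport glutamate and exchange it for aspartate, which doesn't support the reaction as written.

First, I'll fix r_1714 to the measured glucose uptake and r_1992 to the measured oxygen uptake for each steady state, both as negative numbers.

Second comes the essential edit, applied to all fourteen: `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. The real aspartate-glutamate exchanger stays open.

Third, I'll maximize growth in the edited and original models and plot prediction minus measurement against glucose uptake divided by oxygen uptake. I expect the high-ratio errors to shrink and the points that already fit to stay about where they are.

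Fourth, since one block may not be enough, I'll examine any remaining excess. In the worst steady state, I'll hold growth at its maximum and minimize the sum of absolute fluxes, which is parsimonious FBA. This clears away idle cycling, so any loop left is probably helping growth. I'm looking for internal fluxes far above substrate uptake and for oddly large exchanges.

Fifth, I'll read up on the protein behind each reaction in such a loop. I'll close unsupported reactions singly, rerunning the entire series after each.

Sixth, and only then, I can consider tuning ATP maintenance or rescaling. Neither mends a wrong reaction. The figure will show slope and residuals alongside correlation, which is blind to errors of scale.

I'll also note that this correction is untested without oxygen. Any future anaerobic runs will need their own check, starting with whether the model grows at all.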